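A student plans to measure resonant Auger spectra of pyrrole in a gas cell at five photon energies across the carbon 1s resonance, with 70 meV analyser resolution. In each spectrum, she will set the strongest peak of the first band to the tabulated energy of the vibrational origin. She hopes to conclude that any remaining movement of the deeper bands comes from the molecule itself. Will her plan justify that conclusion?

Question 1. Would such movement prove her point?

No. The origin can become unidentifiable here, and anchoring on excited levels creates false shifts.

Question 2. What should she do before calibrating?

She should overlay her spectra with one taken several eV below resonance at identical settings, on a binding energy axis, leaving the peaks unaligned.

Question 3. Which reference should she choose?

She keeps the origin if it is identifiable. Failing that, she tries the much steadier second band's 9.2 eV peak, adopting it if it remains measurable and stationary within her required accuracy.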